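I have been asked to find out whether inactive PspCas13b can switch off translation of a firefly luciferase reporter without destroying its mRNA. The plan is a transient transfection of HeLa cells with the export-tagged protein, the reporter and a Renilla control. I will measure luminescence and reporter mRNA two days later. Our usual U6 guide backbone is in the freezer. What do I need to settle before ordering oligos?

The guide promoter matters most, so I will settle that first. My protein has to sit on an mRNA in the cytosol, and cytosolic Cas13b works less well with U6 guides. They can fail to block translation even with a spacer that supports cleavage. They do repress some targets, more weakly, but if I saw nothing I might discard a perfectly usable site.

With CasRx, U6 guides stay largely nuclear, while a modified U1 cassette makes capped guides that get out. The same probably goes for Cas13b, although U1 might just provide more intact guide. My choice is the same either way, because U1 improves PspCas13b blocking of reporters in transiently transfected human lines, which is exactly my job.

Here is what I need to build and run.

1. I will take about 400 bp of the human U1 promoter.
2. I will make sure transcription starts on an adenosine.
3. I will replace the snRNA body with a 30-nucleotide spacer covering the luciferase start codon, followed by the PspCas13b direct repeat. Stem-loop 4 must go, and so must the Sm site, which would direct the RNA back into the nucleus.
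4. I will leave the native downstream region and 3′ box in place.
5. I will make a non-targeting guide in the same cassette and transfect each guide at the same dose, in replicate, with our export-tagged inactive protein.
6. I will divide firefly by Renilla and compare that ratio with the non-targeting control. Less light with unchanged reporter mRNA is the sign of a translation block.

If I look at the guide itself, I should expect variable ends and very little of it in cells without Cas13, so any such sample needs the protein too. The U6 backbone can stay in the freezer. I am ordering the U1 cassette.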